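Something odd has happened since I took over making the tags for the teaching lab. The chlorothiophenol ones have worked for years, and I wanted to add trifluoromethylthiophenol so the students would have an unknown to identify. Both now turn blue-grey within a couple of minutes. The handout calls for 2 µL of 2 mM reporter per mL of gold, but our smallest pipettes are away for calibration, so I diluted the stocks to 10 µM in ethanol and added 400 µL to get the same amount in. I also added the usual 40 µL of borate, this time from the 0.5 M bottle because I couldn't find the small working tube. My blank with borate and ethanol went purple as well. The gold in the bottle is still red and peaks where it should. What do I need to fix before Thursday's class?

The likeliest cause is the ethanol, with the stronger borate adding to it. Your blank aggregated without reporter and the stock is red, so neither the new thiol nor the gold is the main suspect. You now have nearly 30% ethanol instead of 0.2%, plus about 14 mM borate, and both weaken the repulsion between particles.

Make 200 µM reporter in ethanol (100 µL of 2 mM plus 900 µL) and add 20 µL per mL of gold while mixing. Dilute the borate to the handout's concentration. If none is given, try 50 mM.

Before Thursday, test gold with 20 µL ethanol, with diluted borate, and with each full recipe. All should stay red for 30 minutes. If only a reporter tube turns, halve that reporter. Discard the blue batches, which won't recover.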